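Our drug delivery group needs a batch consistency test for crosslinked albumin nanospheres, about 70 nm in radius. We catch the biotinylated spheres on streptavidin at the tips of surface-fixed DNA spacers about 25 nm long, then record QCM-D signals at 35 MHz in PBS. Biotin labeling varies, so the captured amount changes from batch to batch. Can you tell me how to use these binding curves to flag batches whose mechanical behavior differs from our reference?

Most people would extend a plot of ΔD/|Δf| against |Δf| back to zero, but that could flag a good batch merely for capturing poorly. On spacers, spheres give a frequency shift proportional to their number, whereas dissipation rises as roughly the 0.85 power. Tenfold less capture thus raises the ratio about 40%, and the intercept moves with the range you happen to fit.

Base your test on a = ΔD/|Δf|^0.85, which cancels this dependence. Take the baseline after the streptavidin rinse, right before adding spheres. Bin the capture curve, omitting the noisy start, and take the geometric mean of a across bins.

The exponent is not established for albumin spheres, so run your reference at several loadings first. Its log-log plots should be straight, with slopes around 0.85, and a should stay constant. Use one exponent throughout, and set acceptance limits from reference replicates. Judge any batch with a different slope by its ΔD at a fixed |Δf|.

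When a batch reads high, measure its size before blaming weak crosslinking, because larger spheres also raise a.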